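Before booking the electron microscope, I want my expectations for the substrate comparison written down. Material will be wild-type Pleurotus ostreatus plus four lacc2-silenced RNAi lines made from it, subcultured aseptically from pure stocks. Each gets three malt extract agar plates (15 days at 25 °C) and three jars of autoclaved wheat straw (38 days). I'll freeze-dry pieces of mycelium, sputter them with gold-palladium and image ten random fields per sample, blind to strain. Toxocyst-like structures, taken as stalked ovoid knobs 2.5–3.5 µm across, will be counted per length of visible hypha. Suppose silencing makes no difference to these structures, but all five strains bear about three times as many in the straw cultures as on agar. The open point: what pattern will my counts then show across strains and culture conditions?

Let's follow a hypha from its pure stock onto sterile agar or autoclaved straw. Could something else supply its knobs? A contaminant would have to enter jars across all five strains and make stalked structures of the right size. With aseptic handling that is unlikely, and Pleurotus itself is known to make toxocysts.

Our hypha then spends 15 days on agar or 38 in straw, experiencing different nutrition, aeration and ageing. That limits our explanation, because we cannot credit substrate alone, but it doesn't alter the difference we have supposed exists at harvest.

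Finally, we lift it out, freeze-dry it and coat it. Some delicate heads may collapse, detach or lie hidden, lowering our absolute counts. To erase a threefold difference, though, we would need to detect them only a third as efficiently on straw. With prompt, identical preparation and counts per visible hyphal length, we have no good reason to expect that.

So we should write down roughly three times as many structures per hyphal length in straw cultures as on agar, in every strain. Within each condition, the four silenced lines should match the wild type apart from sampling scatter, giving a culture-condition effect with no strain effect or interaction.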